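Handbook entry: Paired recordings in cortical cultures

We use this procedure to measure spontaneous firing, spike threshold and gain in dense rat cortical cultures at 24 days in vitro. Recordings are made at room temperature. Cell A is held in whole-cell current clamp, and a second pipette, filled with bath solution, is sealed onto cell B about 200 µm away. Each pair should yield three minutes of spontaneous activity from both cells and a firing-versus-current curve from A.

**Allow 10 minutes after the latest seal, and never less than 5, before collecting data from either cell.** Pipette outflow and membrane indentation open mechanosensitive channels, starting a calcium wave that can travel several hundred micrometers. The calcium rise lasts under a minute, but responding neighbors stay more excitable for minutes. Recording as soon as the seal is stable can inflate their evoked firing by about a quarter, even with bath solution in the pipette.

1. Let A recover for 10 minutes from its own seal, then measure its threshold and firing curve before lowering the second pipette. This gives you an undisturbed reference.
2. Approach B with the lowest pressure that keeps the tip clean. Lower pressure weakens the response, although even zero pressure does not abolish it.
3. Record A's voltage throughout. The wave travels at roughly 50 µm/s, so at 200 µm a likely responder begins depolarizing after about 4 seconds and stays depolarized for tens of seconds. It need not spike.
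4. Release pressure, seal and start a timer. Restart it after any further approach, because failed attempts also stimulate the network.
5. Wait the full interval, using the same delay in every condition. Input resistance and capacitance stay constant during the disturbance, so they cannot tell you when it ends.
6. Log spontaneous activity, then run the current steps, so that evoked spikes cannot affect the log. Cell-attached spikes seen during the wait do not count as baseline.

The recovery time is only roughly known, and waiting for the sealed cell itself is a precaution based on how neighbors behave. In pilot pairs, repeat the steps at 2, 5 and 10 minutes, compare responders separately with their own baselines, and bin cell-attached spikes by minute. Adopt a delay at which threshold and gain have returned and the rate is steady.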